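Can a dead enzyme give a positive result? Tether an enzyme that removes degradation tags tightly to a short-lived fluorescent protein, and cells brighten. Disable its active site, and they still brighten, possibly because the attached bulk shields the reporter.

Now consider flies choosing between darkness and a red light that activates selected neurons. Approach seems to mean that those neurons are rewarding. But flies with certain empty genetic drivers, targeting no neurons, can also favour the light, and nobody knows why.

Each time, the setup produces an effect without its supposedly essential ingredient.

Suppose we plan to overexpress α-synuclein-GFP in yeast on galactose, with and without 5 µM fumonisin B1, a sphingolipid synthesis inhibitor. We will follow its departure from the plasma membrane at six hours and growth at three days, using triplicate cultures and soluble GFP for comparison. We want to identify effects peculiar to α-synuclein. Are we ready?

Ask what corresponds to the dead enzyme or the empty driver. It would be a protein that travels to the membrane and does nothing there. Soluble GFP never makes the trip, so we would blame α-synuclein for all the trouble of delivery.

And that trouble is real. Fumonisin leaves soluble GFP alone, but makes membrane-anchored GFP punctate and toxic. Before starting, then, put Ras2's last nine residues on GFP's C terminus. Match promoter, vector and abundance, and confirm harmless plasma membrane localization without drug. Treat it identically, and if it responds as α-synuclein does, report a general defect in handling membrane-targeted proteins.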